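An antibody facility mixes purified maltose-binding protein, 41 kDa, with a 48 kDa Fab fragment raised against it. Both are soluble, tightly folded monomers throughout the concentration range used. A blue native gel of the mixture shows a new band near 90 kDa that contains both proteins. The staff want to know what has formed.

A gel sorts particles by size, shape and charge, and markers convert the distance traveled into an apparent mass. We can therefore write:

apparent mass = f × sum of subunit masses,

where f describes how differently the particle travels from the markers.

A disordered subunit can raise f well above one, as can detergent and lipid around a membrane protein. Since no general value exists, such cases require measuring each purified candidate's migration under matched conditions. A disordered protein may also self-associate into the same position, which is why each component must then be run alone.

Here, both components are compact, soluble monomers. That removes the reason to expect either a large f or a ladder, so ordinary addition applies. One of each gives 41 + 48 = 89 kDa, whereas another subunit would give 130 or 137. Assign the band as the one-to-one complex.

Agreement with markers is uneven across laboratories, so check the calibration on your own gel and report the size as approximate.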